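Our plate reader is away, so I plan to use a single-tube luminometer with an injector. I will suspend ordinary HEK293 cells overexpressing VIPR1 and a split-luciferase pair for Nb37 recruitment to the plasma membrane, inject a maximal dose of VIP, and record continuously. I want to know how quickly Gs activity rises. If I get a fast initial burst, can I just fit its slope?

Block Gq/11 before fitting anything. With VIPR1 in these cells, Nb37 also reports a Gq/11-dependent signal, which can be early and brief, so the burst could overstate how fast Gs activity rises.

Incubate one aliquot with 1 µM YM-254890 for 30 minutes at 37 °C, and a matched aliquot with 0.1% DMSO. Keep each treatment in its tube while recording. Normalise to baseline, subtract vehicle injections, and compare the full traces. Inhibition also removes any real Gq/11 effect on Gs, so show both curves, but fit the inhibitor trace for your Gs estimate.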